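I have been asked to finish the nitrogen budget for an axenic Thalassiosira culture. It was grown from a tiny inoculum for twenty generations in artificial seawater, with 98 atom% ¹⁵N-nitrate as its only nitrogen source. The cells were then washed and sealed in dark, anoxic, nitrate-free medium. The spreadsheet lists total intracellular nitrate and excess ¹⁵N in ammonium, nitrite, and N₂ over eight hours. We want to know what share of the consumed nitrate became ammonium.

The natural first move is to divide the gain in ¹⁵N-ammonium by the nitrate consumed, allowing for the tracer's enrichment. Does anything here argue against that?

It goes wrong when cells have stored ordinary nitrate before meeting the tracer. The old nitrate can survive starvation and washing, leaving the store perhaps half labeled, so that much of the product escapes the ¹⁵N count. With such cells I would need the store's measured ¹⁵N fraction at time zero.

These cells, however, spent twenty generations with the tracer as their only nitrogen. Whatever the inoculum carried has been diluted about a millionfold, and the incubation medium supplies no nitrate. The store has the enrichment of the growth medium, so the ordinary calculation holds.

I will calculate the ammonium yield as the increase in excess ¹⁵N-ammonium / (0.98 × decrease in stored nitrate), treat nitrite and the ¹⁵N atoms in N₂ likewise, and add them up. If a gap remains beyond the scatter among replicates, it is reasonable to look into leakage or assimilation.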